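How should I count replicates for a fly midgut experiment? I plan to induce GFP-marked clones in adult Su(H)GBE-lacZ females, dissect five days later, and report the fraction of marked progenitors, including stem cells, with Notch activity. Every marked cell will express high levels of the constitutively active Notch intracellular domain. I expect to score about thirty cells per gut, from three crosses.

Best answer: Before counting anything, ask whether one yes-or-no test suits all the cells being scored. An assay built around strong responses records weak ones as absent, however many replicates you collect. That happens to normal intestinal stem cells, whose low activity is invisible with your reporter and requires E(spl)mβ-lacZ, verified by Notch RNAi.

But that error needs weakly signalling cells in the scored population. Yours all carry strong, forced activation, which Su(H)GBE-lacZ detects well.

Keep the reporter and analyse as usual. Calculate one positive fraction per gut, since cells from the same animal aren't independent. Sample guts from all three crosses, stain them alongside your ordinary control clones, and use the variation between pilot guts to set the final number. Plot each gut as one point, and account for cross in the analysis.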